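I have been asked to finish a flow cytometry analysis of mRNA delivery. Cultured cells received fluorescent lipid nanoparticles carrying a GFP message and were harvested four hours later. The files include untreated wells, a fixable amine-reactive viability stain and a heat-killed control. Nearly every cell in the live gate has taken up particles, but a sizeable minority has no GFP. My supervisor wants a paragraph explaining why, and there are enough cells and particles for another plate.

Before I write anything about slow expression or endosomal trapping, I need to know whether those dark cells are healthy. Within hours, lipid nanoparticles can create a damaged population that holds almost normal particle signal and makes hardly any reporter. Its forward scatter (FSC) drops while its side scatter (SSC) stays similar, so a generous gate keeps it.

I'll remove debris and doublets, compare treated and untreated FSC/SSC plots, and give the main and low-FSC populations separate gates. Then comes the decisive plot: particle-positive, GFP-negative events back-gated onto scatter.

Passing the fixable stain doesn't clear them. eFluor 450 can miss about half of this population, while propidium iodide (PI) and Annexin V catch essentially all of it. Our heat-killed control only shows that the dye recognises heat-killed cells. The evidence for this gap is narrow, covering HeLa cells at one dye dilution, so I'll compare the stains on our own treated cells.

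From a new plate, I'll stain an unfixed aliquot with 5 µg/mL PI and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes, in the dark at room temperature. I'll dilute with binding buffer and acquire without washing. If colours overlap, parallel wells will get unlabelled particles with non-fluorescent cargo.

Live will mean main population and stain-negative. Dark cells in the low-FSC, stain-positive population go down as damaged or dying. Only healthy dark cells are candidates for delay or poor escape.

The damaged share of our old live gate is h = (d − e)/(1 − e), where d is the damaged fraction of singlets and e is the fraction of singlets the dye removed.

My paragraph will give frequency, uptake and GFP for both populations, with absolute counts, checked at every dose and time we use. If scatter hasn't shifted and the stains agree, the original gates can stay.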